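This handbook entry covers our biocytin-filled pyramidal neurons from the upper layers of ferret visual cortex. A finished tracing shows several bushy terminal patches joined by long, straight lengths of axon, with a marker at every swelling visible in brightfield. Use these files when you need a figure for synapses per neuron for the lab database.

1. Tally patches and connecting lengths separately. In cat visual cortex, nearly half of connecting swellings contain mitochondria but no vesicles, so an undivided tally overstates synapses.
2. Multiply each tally by its synaptic fraction, then add the products. Start with the cat values of 1 for patches and 0.55 for connecting lengths.
3. Mark the entry provisional until recalibrated, because those values rest on few cells and ferrets may differ. For each compartment, follow preselected swellings through serial electron micrographs and find the fraction with vesicles and a postsynaptic density.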